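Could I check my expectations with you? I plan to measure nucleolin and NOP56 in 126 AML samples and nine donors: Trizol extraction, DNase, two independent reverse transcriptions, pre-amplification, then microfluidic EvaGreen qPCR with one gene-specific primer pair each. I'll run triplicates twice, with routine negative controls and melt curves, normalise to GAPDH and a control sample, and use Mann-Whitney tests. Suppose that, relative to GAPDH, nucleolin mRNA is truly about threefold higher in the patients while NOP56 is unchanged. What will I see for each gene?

If this experiment gave a wrong answer despite clean blanks, single melt peaks and agreeing replicates, the cause would have to be something that every replicate shares. The single primer pair per gene is one candidate, since it might amplify a pseudogene or only some splice forms while still giving one tidy product. However, DNase removes most genomic template, and both transcripts are abundant enough that a stray product would struggle to compete. An ordinary efficiency shortfall changes the size of a difference only modestly: at 90% efficiency, a true threefold change reads as roughly 3.3-fold, and no change still reads as none. Erasing the nucleolin result or inventing one for NOP56 would require much of the signal to come from a template that differs between patients and donors. Nothing here suggests that.

One step further back is pre-amplification, where very abundant GAPDH could approach a plateau without disturbing the melt curve. Hiding a threefold change would take a group-specific error of about 1.6 cycles. Limited cycling with comparable RNA inputs makes that unlikely, and any constant bias between amplicons cancels against the control sample. A GAPDH error would also move both targets together, so it could not create the contrast between them. A dilution series carried through pre-amplification would confirm linearity.

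The measurements should therefore follow the true abundances. Nucleolin should be about threefold higher in patients, with a ΔCt roughly 1.6 cycles lower than in donors. Individual values may overlap, but with ordinary biological scatter the Mann-Whitney test should be clearly significant, even with nine donors. NOP56 should show a patient-to-donor ratio near one and most likely no significant difference. Both groups may sit above or below one on the calibrated scale, depending on the control sample, without affecting either comparison.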